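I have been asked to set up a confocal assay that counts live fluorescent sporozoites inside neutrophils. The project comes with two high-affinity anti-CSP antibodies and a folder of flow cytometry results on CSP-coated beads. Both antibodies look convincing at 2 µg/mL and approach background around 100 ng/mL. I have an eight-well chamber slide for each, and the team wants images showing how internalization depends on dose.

Ordinarily I would copy the bead doses, perhaps adding extra to cover CSP shedding. That would probably fill my slides with saturated wells, and at several µg/mL I might be photographing the removal of parasites already killed by antibody. Beads can make a strong antibody look weak, whereas live sporozoites can be readily engulfed at single-digit ng/mL. Using a microscope does not alter that biology.

So I will assign six chambers to 125, 25, 5, 1, 0.2 and 0.04 ng/mL. The seventh gets no antibody, and the eighth gets an Fc-silent N297G version, which should sit at background. I will opsonize 10,000 parasites per condition for 25 minutes at 37°C, spin them with equal numbers of neutrophils, and wait another 25 minutes before transferring them for imaging. Volumes must match because antibody could run short.

I am extrapolating from little evidence and do not know the midpoint. If all six doses look equally high, I will move down. If counts keep rising at 125 ng/mL, I will move up and check viability separately.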